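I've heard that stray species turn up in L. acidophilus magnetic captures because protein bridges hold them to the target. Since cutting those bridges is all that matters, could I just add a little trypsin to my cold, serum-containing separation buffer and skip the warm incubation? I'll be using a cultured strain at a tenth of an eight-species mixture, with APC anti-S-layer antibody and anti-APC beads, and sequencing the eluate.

An eluate contains whatever the column retains, including bacteria held by target cells, beads, antibody or the column itself. Protein-mediated adhesion is the probable route, but it is unproven. What reduces carry-over is the complete treatment, including warming and buffer replacement. Besides, serum inhibits trypsin and cold slows it.

After bead binding, wash and replace the buffer with 0.25% (w/v) trypsin-EDTA. Allow 15 minutes at 37 °C, then load; your cells will remain labelled and capturable. Keep that full procedure, and look for residual species by cytometry, plating and 16S sequencing.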